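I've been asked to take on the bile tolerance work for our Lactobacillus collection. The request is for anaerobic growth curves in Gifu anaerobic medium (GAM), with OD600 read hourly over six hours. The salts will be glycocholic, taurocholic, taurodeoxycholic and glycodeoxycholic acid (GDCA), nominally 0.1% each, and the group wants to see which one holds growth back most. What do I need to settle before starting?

First I need cultures that are still liquid at hour six. GDCA is the worry, because 0.1% may slowly set GAM solid. That's hardly a settled finding, but I couldn't trust an OD600 curve from something I can't mix.

Must I lower all four, then? No, the other three are fine at 0.1% with L. paragasseri JCM 5343, and so is GDCA at 0.05%. I'll start there, without assuming it carries over to our strains.

Checking costs me six hours. I'll make tubes with 0, 0.05% and 0.1% GDCA and the other salts at 0.1%, with and without cells at working density, and tilt them hourly under assay conditions. If thickening needs cells, I'll check strain by strain.

Halving one dose weakens the ranking, so the concentrations must go in the legend. Should the group insist on a dose that sets, I'll offer growth on MRS agar after five anaerobic days at 37°C, without curves. Tomorrow I'll run the pilot, keep 0.1% if it flows, and otherwise take the highest lower dose that does.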